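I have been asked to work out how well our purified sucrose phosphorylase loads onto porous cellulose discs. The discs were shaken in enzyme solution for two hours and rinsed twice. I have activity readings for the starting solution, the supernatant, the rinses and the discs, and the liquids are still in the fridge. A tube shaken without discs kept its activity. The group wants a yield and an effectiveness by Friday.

Normally I would count all the activity missing from the liquid as bound, but that includes any enzyme that stayed dissolved and stopped working. Shaking with discs can cause such damage, and my disc-free tube cannot reveal it. If little has bound, I could report about twice the real yield and half the real effectiveness.

Since the enzyme is pure, I will base both numbers on protein. I need total milligrams at the start (P₀) and in the supernatant plus rinses (P₁), blanked against buffer shaken with discs. I must also look for precipitate, which would pass for bound protein.

My yield is then (P₀ − P₁)/P₀. For effectiveness, I will divide the units measured on the discs by the units the bound protein should supply, which is (P₀ − P₁) times the starting U/mg.

Evidence on the size of this error is narrow, so I will compare U/mg in my own liquids before and after loading. A drop beyond replicate scatter indicates inactivation in solution. The activity-based yield goes into Friday's report only as "apparent".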